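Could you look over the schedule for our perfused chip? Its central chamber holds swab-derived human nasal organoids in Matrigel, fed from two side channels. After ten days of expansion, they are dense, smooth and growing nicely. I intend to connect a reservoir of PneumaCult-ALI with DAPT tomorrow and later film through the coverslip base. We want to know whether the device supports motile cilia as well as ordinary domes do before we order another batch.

A quick run could lead you to reject a perfectly good chip. Unlike lung organoids, nasal organoids usually expand with little or no cavity. Their cilia face inward in Matrigel, so solid ones probably lack room for them and can finish differentiation almost motionless. Putting the gel in a chip leaves that geometry unchanged. Give the lumens four days to open first.

1. Treat tomorrow as day 0. Photograph marked positions in the chips and in matching domes, noting how many organoids are hollow and how wide their cavities are.
2. Fill the reservoirs with Advanced DMEM/F-12 plus 1% HEPES stock, 1% GlutaMAX and 1% penicillin/streptomycin. Leave out DAPT, other inhibitors and all growth factors. Flush the tubing so that expansion medium does not linger. Give the domes the same medium, and renew both on day 2.
3. Revisit your positions on day 4. You are looking for a larger share of hollow organoids, with bigger lumens.
4. At that point, connect complete PneumaCult-ALI, including the supplements, heparin and hydrocortisone, with 10 µM DAPT. Switch the domes too, and supply fresh medium every 48 hours.
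5. Between days 10 and 14, inspect the cavity edges at around 400×. Mature cultures last about two weeks, but film both formats on one day early in that period.
6. Divide the beating count by the count of all organoids in each format, then fix and stain for acetylated tubulin. If motion is scarce, look for closed centers before extending DAPT or blaming the device.

This advice rests on qualitative observations, and it has not worked equally well in every lab. Keep a spare chip and dome on your original schedule to find out how much it matters for your cells.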